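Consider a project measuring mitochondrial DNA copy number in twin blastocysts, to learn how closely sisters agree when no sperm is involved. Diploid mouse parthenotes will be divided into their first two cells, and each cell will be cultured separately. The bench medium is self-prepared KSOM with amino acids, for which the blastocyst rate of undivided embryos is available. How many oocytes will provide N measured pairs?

Start with a commercial single-step human IVF medium, and calculate from the complete pairs you obtain yourself. The reason follows from the path each pair takes.

Of M oocytes, a fraction a activate and cleave. A fraction s of these survive division, a fraction p of those give two blastocysts, and a fraction q of those give two measurements. Thus N = M × a × s × p × q, and M = N/(aspq).

Since s is close to one, it says little about success. The critical term is p, which undivided embryos cannot supply. Nor can split fertilized embryos. Both thrive in home-made KSOM(aa), where split parthenotes form blastocysts erratically, for reasons unknown. That is established for B6C3F1 eggs activated with strontium and latrunculin B at atmospheric oxygen, and other conditions need checking.

So measure p directly. Distribute pairs from one activation between the two media, with sisters treated alike and intact parthenotes alongside. Divide the number of two-blastocyst pairs by all pairs cultured in each. Adopt the commercial medium unless the bench medium matches it, and use the chosen medium's p.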